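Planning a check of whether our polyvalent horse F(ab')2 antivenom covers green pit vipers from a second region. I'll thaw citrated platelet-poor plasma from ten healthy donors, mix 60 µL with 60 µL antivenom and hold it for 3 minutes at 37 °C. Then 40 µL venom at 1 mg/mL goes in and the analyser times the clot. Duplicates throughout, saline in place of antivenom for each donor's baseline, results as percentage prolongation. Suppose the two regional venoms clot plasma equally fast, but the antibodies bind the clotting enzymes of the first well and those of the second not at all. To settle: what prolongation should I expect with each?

Your saline baseline matches the dilution of fibrinogen, but not the antivenom's protein and excipients. Antivenom makes up 37.5% of the final mixture, and concentrated protein or preservative can slow fibrin polymerisation without binding any venom. To mimic good neutralisation, though, it would have to multiply the clotting time. F(ab')2 is not an anticoagulant, and an ordinary near-isotonic formulation is more likely to cause a modest shift, which would affect both venoms similarly. Clotting the plasma with thrombin, with and without antivenom, would gauge it.

The antibodies also meet the venom only when timing starts, so binding has to compete with fibrinogen cleavage. With specific antibody at roughly micromolar levels, binding should take seconds, fast enough to slow a clot that probably needs tens of seconds. Capacity looks reasonable too: 40 µg of venom against 60 µL is about 0.67 mg per mL of antivenom, roughly the order of usual labelled potencies. Some enzyme may escape, which would limit the prolongation without erasing it.

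Expect clear prolongation with the first venom, plausibly a doubling or more as a rough estimate, and possibly no clot within the analyser's limit. The exact percentage depends on titre and on how well binding blocks activity. Expect about zero with the second, give or take a small formulation effect, because its thrombin-like enzymes remain free. That contrast would show that the antivenom fails to cover the second venom's clotting activity under these conditions.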